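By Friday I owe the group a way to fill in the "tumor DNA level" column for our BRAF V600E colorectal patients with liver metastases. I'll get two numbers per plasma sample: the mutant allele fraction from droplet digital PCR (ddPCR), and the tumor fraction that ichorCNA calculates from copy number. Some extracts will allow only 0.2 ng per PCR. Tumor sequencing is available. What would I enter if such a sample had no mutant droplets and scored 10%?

My instinct is to write "below detection," but ddPCR's limit is no ceiling here. In RAS/BRAF-mutant colorectal cancer involving the liver, some negative samples do score over 5%, and overlooked tumor DNA is the best guess as to why.

First I need to know what 10% means in our hands. Some datasets bottom out around 5%, while many run down toward zero. I'll include a few healthy samples that aren't in our reference panel, plus patients with low positive allele fractions, since donors alone could flatter us. Then I'll plot score against allele fraction, looking closely below 5%. Anything on a flat stretch gets "unquantifiable." If scores keep descending, I won't impose a 5% floor. Zero will never get "tumor-free."

Next comes input. A 10% tumor fraction implies an allele fraction near 0.05 for a diploid heterozygous mutation. The chance of sampling no mutant copies is about exp(−300 × ng × allele fraction), here exp(−3), or 5%. That justifies repeating with more DNA.

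If 10% stands well clear of our floor, I'll also look for that tumor's own gains and losses in the plasma. With a match I'll enter "about 10%, supported by tissue profile." With no support I'll enter "unresolved."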